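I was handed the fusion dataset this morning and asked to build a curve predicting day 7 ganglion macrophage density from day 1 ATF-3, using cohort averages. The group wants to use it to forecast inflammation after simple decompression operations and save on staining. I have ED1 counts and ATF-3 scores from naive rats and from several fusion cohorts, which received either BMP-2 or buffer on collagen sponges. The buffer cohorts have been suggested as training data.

My training animals would have sponges, and the decompression animals won't. That matters because buffer-soaked collagen can pull macrophages into ganglia it probably isn't touching. Surgery alone can give the same ATF-3 with fewer macrophages, so my curve could overpredict.

I'll request matched operations with and without a buffer sponge, then subtract the sponge-free values for both ATF-3 and ED1 cells per area. The evidence is too sparse to borrow a correction. If only ED1 differs, I need implant-free training cohorts. Until I know, we should keep counting macrophages directly.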